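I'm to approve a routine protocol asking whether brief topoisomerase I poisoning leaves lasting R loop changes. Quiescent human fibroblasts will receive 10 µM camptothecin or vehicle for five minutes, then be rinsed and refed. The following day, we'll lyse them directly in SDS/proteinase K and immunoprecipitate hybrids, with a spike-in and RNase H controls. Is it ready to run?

Unfixed structures going into detergent make me pause, since isolation can dismantle the least stable ones and leave a misleadingly low count. With camptothecin, SDS catches trapped topoisomerase before it has rejoined the DNA. The resulting nicks probably let adjacent hybrids unwind, masking induction.

But that requires the enzyme to be trapped at the moment of lysis. Camptothecin binds reversibly, and the complexes reseal within minutes of its removal. These cells will have spent the night without it, and their state the next day is exactly what we want to measure. There will be no drug-held complexes for SDS to convert.

I'll approve the protocol as written: aspirate, add lysis buffer directly, scrape, and compare spike-normalised signals between treated and vehicle dishes.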